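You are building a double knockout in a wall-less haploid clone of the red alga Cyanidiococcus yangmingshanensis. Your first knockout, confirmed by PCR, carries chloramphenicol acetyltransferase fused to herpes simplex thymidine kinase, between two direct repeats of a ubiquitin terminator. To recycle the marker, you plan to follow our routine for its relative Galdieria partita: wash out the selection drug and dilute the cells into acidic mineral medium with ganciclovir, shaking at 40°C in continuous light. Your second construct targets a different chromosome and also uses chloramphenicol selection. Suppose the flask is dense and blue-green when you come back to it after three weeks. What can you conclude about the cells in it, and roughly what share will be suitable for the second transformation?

The first knockout is confirmed, and the direct repeats offer a way for the marker to loop out. In a haploid, one such event is enough. It should be rare, however, so the flask will be rich in marker-free cells only if ganciclovir has suppressed the rest.

Contamination is an unlikely explanation for blue-green growth in hot acidic mineral medium. Mutations in the kinase could give survivors that remain chloramphenicol resistant, but I would expect these to be less frequent than recombination between the repeats. The chloramphenicol selection also suggests that the fusion protein is expressed. The second target being on another chromosome does not help, because any retained marker defeats the second selection.

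The routine was established in Galdieria, and it depends on ganciclovir entering the cell before the kinase can activate it. Galdieria is a versatile heterotroph, well equipped to import organic compounds. Cyanidiococcus is essentially a photoautotroph with a much smaller set of transporters. Ganciclovir is a polar nucleoside analogue that crosses membranes poorly unaided, and lacking a wall does not remove the membrane barrier. Kinship and tolerance of the same medium therefore give little assurance that the drug gets in. Nothing stated shows that it kills this strain.

The timing does not resolve this. At around a doubling a day or somewhat faster, three weeks could let rare recombinants fill the flask. It would equally let uninhibited cells grow up early and sit there until inspected. Both cultures would look dense and blue-green. Without effective killing, marker-free cells would remain near their spontaneous frequency, probably far below one percent.

I can conclude only that the cells grew, and I would plan on almost none being suitable. That is a moderately confident expectation about uptake, and the flask itself supplies no measured share. Before any second transformation, I would grow the original marked strain with and without ganciclovir, following density over the first several days to see whether selection operates at all. I would then accept only an isolated clone shown to have lost the cassette by PCR across the locus.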